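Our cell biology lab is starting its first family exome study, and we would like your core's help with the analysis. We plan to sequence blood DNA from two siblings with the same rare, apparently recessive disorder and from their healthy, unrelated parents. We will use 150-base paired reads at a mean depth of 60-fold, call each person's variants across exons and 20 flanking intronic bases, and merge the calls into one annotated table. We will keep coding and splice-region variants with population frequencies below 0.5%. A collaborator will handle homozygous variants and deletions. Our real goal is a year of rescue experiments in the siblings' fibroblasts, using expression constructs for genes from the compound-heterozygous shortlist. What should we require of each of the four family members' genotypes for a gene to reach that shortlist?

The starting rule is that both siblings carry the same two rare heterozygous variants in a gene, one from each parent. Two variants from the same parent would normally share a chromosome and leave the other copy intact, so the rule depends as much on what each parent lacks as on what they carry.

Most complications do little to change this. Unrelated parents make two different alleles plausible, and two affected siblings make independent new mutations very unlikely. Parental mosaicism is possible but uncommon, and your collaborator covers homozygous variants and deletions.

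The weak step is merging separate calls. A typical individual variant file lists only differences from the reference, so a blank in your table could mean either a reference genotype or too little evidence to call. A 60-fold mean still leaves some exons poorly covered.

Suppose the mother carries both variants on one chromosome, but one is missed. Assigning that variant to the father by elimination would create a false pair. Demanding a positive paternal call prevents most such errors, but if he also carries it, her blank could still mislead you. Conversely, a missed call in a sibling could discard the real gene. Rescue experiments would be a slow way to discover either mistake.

Now suppose the missed call is in the parent who really transmitted the variant. Both children show it, neither parent does, and demanding a positive parental call deletes the true gene. A false pair can be caught before cloning, but a deleted one is never examined. Retesting blanks alone is insufficient, because carriers can also receive homozygous reference calls, especially in low-complexity sequence. That is an error of uncertain frequency seen in limited experimental data, not something your plan implies, and looking at the parental reads would reveal it here.

Admit any gene in which the two siblings share two or more rare heterozygous variants, with no condition on the mother or father. Then label each variant as maternal, paternal, both or neither. Give priority to pairs with one from each side, while keeping those with unexplained origins.

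Inspect the family's reads at every unexplained site, however good the reported quality. Parental reads like the children's support inheritance, poor coverage leaves the question open, and a healthy parent clearly carrying both variants argues for rejection. Settle the surviving pairs by Sanger sequencing of the whole family. I am confident this is the safer filter, though it cannot recover alleles missed in the children.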